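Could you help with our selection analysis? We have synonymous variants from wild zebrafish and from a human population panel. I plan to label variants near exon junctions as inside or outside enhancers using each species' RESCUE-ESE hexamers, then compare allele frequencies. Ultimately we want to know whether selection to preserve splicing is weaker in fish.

Validate the labels before comparing frequencies, because mislabelled sites could mimic weak selection. The zebrafish list favours amino acids avoided near fish junctions, although those junctions resemble ours.

For each list, check whether it is A-rich and C-poor, like many verified enhancers. Then rank-correlate its codon enrichment per amino acid with the slope of that amino acid's frequency against distance from junctions. Expect a negative value. Where composition and sign are both wrong, label both species using shared hexamers, then human ones. Neither replacement is established in fish, so test them likewise beforehand.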